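Does a reagent act only where we intend? Hydrochloric acid, used to take a protecting group off a very electron-rich aromatic compound, can also remove its bromine or substitute chlorine. Reversal of bromination is probably responsible. One starting material thus gives several closely related products.

A cysteine-directed maleimide dye also strays, slowly attaching to amines when left with a protein overnight. Someone who equates dye uptake with a free cysteine will infer an accessible site where there may be none. Both reactions reach beyond their advertised targets.

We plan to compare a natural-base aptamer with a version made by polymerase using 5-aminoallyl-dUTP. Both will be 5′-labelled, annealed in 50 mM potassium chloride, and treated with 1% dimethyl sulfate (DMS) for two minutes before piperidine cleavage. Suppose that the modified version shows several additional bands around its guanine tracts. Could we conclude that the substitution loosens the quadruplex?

Equating a band with an accessible guanine is like equating dye with an accessible cysteine. Because only one aptamer has the extra kind of site, it could look less folded even if the structures were identical.

Aminoallyl-dU, unlike thymine, yields bands after piperidine in both DMS and formic acid reactions. The mechanism is unknown, and no change of conditions is known to prevent this, so the bands must be accounted for.

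1. Add a sample in 50 mM lithium chloride and a formic acid ladder for each aptamer.
2. For the modified strand, assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU.
3. Calculate 1 − (potassium intensity / lithium intensity) at each guanine, after background subtraction and lane normalisation.
4. Infer loosening only if the guanines themselves lose protection.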